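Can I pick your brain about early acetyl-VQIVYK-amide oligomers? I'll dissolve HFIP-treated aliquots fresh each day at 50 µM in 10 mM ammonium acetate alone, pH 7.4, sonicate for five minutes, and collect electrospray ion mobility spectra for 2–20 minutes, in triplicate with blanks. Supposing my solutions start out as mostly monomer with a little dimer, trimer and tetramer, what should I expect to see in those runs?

Let's first ask whether the solution will change while we watch it. This capped peptide does form fibrils, so we could imagine losing the early species during sonication and acquisition. For that to matter, nucleation and growth would have to consume an appreciable share of the peptide within about 25 minutes. We have HFIP-treated material with few seeds, only 50 µM peptide, low ionic strength and no heparin. Each molecule also carries a positive lysine, with little salt to screen the repulsion. Sonication can multiply existing fibrils, but our starting solution offers few to break. We would expect substantial aggregation to take hours or longer, so marked drift in this window is unlikely.

Next we should ask how faithfully the spray reports the mixture. At 50 µM, some molecules will share a droplet and stick together as it dries, while some real oligomers will break during transfer. Those effects can appreciably alter the minor peaks and add faint larger clusters, so we shouldn't read intensities as solution percentages. With gentle settings, though, they are unlikely to overturn the overall pattern or create a trend with sample age.

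So we should expect a dominant monomer signal, with the singly protonated ion near m/z 790.5, and weaker dimer, trimer and tetramer signals that generally diminish with size. Useful places to look are about 1185.2 for the doubly charged trimer and 1580.0 for the singly charged dimer and doubly charged tetramer. The doubly charged dimer overlaps the monomer at 790.5, so we will need mobility and isotope spacing to separate them. The pattern should stay essentially steady from 2 to 20 minutes, look similar across fresh preparations and be absent from the blanks. Comparing the first and last few minutes of each run will confirm that we are sampling the early, pre-fibrillar mixture.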